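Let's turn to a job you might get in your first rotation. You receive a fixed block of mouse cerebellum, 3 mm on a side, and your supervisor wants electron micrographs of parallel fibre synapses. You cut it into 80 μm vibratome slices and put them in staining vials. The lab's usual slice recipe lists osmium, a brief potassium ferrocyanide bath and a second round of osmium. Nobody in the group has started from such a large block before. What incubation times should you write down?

Write down the ones in the recipe.

You may remember that ferrocyanide becomes awkward in tissue thicker than about a millimetre. It can take osmium back out, beginning at the surface, while the middle is still waiting for treatment. A short bath may then leave a gradient, and a very long one at room temperature can make the specimen fall apart. If you were staining that cube whole, you would need a protocol validated for its size, or a series of bath times judged at edge and core in the electron microscope.

But what is actually in your vials? Each slice is 80 micrometres thick, and liquid reaches both faces. Nothing lies more than 40 micrometres from the solution, so the inside and outside are treated almost together. The size of the original block has no bearing on that distance.

So keep the slices flat and submerged, stop them from stacking, and run the normal schedule through the second osmium step. Then embed them, give the membranes your routine inspection, and start photographing synapses.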